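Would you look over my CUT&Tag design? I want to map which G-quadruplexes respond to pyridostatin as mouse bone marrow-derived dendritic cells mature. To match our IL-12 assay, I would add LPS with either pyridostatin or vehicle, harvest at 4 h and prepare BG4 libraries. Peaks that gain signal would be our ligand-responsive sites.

Add unstimulated cells given pyridostatin or vehicle. Without them, an unchanged map cannot tell you whether the ligand worked.

Simultaneous LPS eliminates pyridostatin's increase in BG4 staining in an immortalized mouse macrophage line, despite strong cytokine suppression. Looking at individual loci is no guaranteed escape: in a chemical quadruplex pull-down, either agent increases Il1b promoter recovery, but together they leave it at baseline. For dendritic cells and CUT&Tag, this is something to test.

First, choose a dose that preserves viability with LPS, trying 25 µM initially. Next, stain all four conditions at 4 h in three independent cultures. Ligand alone must increase nuclear BG4, so troubleshoot before sequencing if it fails. Then prepare libraries with a spike-in, so that normalization does not conceal a global gain.

Report gains that persist with LPS directly. If gains occur only without it, show both maps and leave the cause of any IL-12 loss open. Sequence all four conditions, and define your reference set of responsive sites from the unstimulated pair.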